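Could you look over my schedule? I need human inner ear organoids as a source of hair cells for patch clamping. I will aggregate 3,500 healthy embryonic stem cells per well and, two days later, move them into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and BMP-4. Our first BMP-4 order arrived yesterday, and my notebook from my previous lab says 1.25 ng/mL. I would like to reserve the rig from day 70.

First, find the dose of your BMP-4 that produces an outer epithelium about 36 µm thick three days after treatment. Your notebook's number belongs to another preparation, and this one could reportedly need up to sixteen times more. Set up an untreated control and doublings from 0.625 to 20 ng/mL. Photograph roughly ten aggregates from each on day 3, average three thickness readings apiece, and take the condition nearest the target, ideally within 30 to 42 µm. Experience elsewhere is mixed, so check otic markers around day 21 before reserving the rig.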